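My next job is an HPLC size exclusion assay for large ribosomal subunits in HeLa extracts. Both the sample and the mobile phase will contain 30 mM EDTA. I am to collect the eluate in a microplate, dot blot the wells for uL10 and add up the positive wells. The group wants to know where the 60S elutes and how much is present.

Summing those wells would overcount. On a column after EDTA, uL10 (RPLP0) splits between the 60S and a pool lacking 28S rRNA, so a positive dot need not contain a subunit. RPS10 even leaves the 40S peak altogether. I need RNA as well as protein from the whole elution, late wells included, with an untreated run in magnesium buffer for comparison. I will map each run separately, because dissociated subunits elute slightly earlier. I will locate and measure the 60S by 28S rRNA, and count no uL10 signal as subunit without it.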